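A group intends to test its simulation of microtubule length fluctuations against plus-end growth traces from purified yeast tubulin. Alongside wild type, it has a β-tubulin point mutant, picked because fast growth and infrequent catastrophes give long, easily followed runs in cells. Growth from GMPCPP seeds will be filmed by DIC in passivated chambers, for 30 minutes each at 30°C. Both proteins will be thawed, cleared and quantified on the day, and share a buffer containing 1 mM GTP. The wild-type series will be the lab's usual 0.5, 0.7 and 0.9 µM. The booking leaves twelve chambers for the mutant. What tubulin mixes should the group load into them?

Copying the wild-type series would give four chambers at each concentration and a direct comparison, provided that the mutant stays soluble until it meets a seed. Its behaviour in cells gives reason to doubt that. Fast growth and rare catastrophes may reflect stronger lattice contacts, which could also lower the concentration at which tubulin assembles spontaneously. A range that gives tidy seeded growth for wild type might then produce free microtubules or oligomers as the mutant warms.

That would matter beyond cluttering the image. Unseeded assembly consumes free tubulin, so the plus ends would experience a lower, possibly falling, concentration during the 30 minutes. The simulation would be given the wrong input, and drifting growth rates could be mistaken for length fluctuations. Clearing and quantifying on the day deal with aggregates from storage, but cannot prevent new assembly at 30°C. Passivation limits losses to the walls, and 1 mM GTP is ample for submicromolar tubulin, so neither is a likely source of trouble.

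Still, the cellular phenotype could depend on regulatory proteins, and the purified mutant may need as much tubulin as wild type. Moving every chamber to a very low concentration would risk filming bare seeds and lose the matched comparison. Blending mutant with wild type might restrain nucleation, but would create a mixed lattice that requires a different model. The sensible series therefore uses pure mutant, extends downward and retains some overlap.

The group should load the first four chambers with mutant at 0.1, 0.2, 0.3 and 0.5 µM in the shared buffer, keeping each mix cold until use. While filming, it should look for microtubules away from seeds and for growth that slows with time. If 0.5 µM shows neither, the other eight chambers should bring 0.5, 0.7 and 0.9 µM to three each, stepping back down if those signs appear. If 0.5 µM already shows either sign, all eight should go to the lower concentrations that give steady growth from seeds alone.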